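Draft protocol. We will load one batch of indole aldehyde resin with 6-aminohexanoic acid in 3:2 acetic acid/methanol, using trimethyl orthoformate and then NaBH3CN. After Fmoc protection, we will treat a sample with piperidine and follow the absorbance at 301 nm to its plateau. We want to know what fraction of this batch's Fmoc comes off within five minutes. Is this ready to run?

Comments. A chemical water scavenger shares the tube with partners that it might also attack. That possibly explains why orthoformate gives about a third of the loading achieved here with excess 3 Å sieves, removed before reduction.

The shortfall may well occur, but it matters only if the answer depends on how much is attached. You are dividing one reading by another from the same sample, so the loading cancels. The plan can stand.

1. Load with orthoformate as written, venting the reduction in a hood for hydrogen and HCN and collecting the cyanide waste.
2. Protect with Fmoc and wash thoroughly.
3. Add piperidine, and report the five-minute absorbance divided by the plateau value at the same dilution.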